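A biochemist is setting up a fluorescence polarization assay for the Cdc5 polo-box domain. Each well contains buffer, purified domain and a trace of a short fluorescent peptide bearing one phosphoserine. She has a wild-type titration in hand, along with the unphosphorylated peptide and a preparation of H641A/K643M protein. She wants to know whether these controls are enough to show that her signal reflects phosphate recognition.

The usual control is the pincer mutant H641A/K643M, whose weakness appears inside cells: it keeps half or more of Cdc5's ChIP signal at cohesin, so abolishing recruitment takes a cleft mutation. Remaining cleft contacts and multiple docking sites might explain this, though that is untested. These wells, however, hold a purified domain and a singly phosphorylated peptide. That is the very interaction the pincer mutation cripples, so the usual control is right.

With trace peptide, free protein approximately equals total protein, P. Mass action then gives the bound fraction as f = P/(Kd + P). If binding leaves the dye's brightness unchanged, anisotropy is r = r_free + f × (r_bound − r_free). Removing the phosphate contacts raises Kd, which moves the curve toward higher P.

She should therefore go ahead. She can titrate both proteins over the same range, convert polarization to anisotropy and fit Kd, reporting a lower bound if binding is too weak to fit. Much weaker binding with both the mutant protein and the unphosphorylated peptide supports phosphate recognition. No further allele is needed.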